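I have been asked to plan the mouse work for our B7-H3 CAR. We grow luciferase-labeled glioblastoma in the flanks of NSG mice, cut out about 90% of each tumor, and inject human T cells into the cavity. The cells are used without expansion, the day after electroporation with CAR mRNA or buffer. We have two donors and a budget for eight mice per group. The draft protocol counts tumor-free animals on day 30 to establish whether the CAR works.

First, I will change the primary endpoint to tumor burden during days 2–8. Unexpanded mock cells can clear roughly 80–100% of these remnants, leaving day 30 almost no room to show CAR benefit. Their effect should come later, as CAR expression fades. I will image after surgery and every two days, compare changes in log bioluminescence against same-donor mock cells, and keep remission secondary. Expanding the cells for about five days may reduce background cures. The evidence is thin, and the timing rests on two doses of expanded cells, so I will pilot both donors before fixing the window.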